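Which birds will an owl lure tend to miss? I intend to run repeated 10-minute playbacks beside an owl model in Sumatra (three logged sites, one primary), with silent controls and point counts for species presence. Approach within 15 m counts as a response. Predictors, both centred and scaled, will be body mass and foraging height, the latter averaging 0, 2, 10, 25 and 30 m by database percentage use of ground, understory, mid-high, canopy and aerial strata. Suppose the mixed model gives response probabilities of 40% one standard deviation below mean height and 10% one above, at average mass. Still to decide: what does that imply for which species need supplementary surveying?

Let's imagine that we sent the extra survey effort to the wrong birds, although the silent controls looked fine. What could they have failed to show us?

One candidate is the height scale, since 25 m may overstate the canopy in logged forest. But we centre and scale that predictor, so shrinking all the heights proportionally changes nothing. Shrinking only the upper strata changes the spacing and reorders a few generalists, while ground and understorey birds remain low and canopy birds remain high. Erasing a fall from 40% to 10%, a sixfold difference in odds, would take substantial reshuffling, which plausible alternative heights won't produce. We just shouldn't quote a threshold in metres.

Another candidate is that canopy birds are attracted but stay more than 15 m above us, or go unseen in the foliage. That is quite likely, and silent trials wouldn't reveal it. It would matter if we claimed that canopy birds are less inclined to mob. However, we are asking which birds this method misses, and an interested bird that never gets recorded is still missed. The effect is part of the performance we want to measure, and the point counts give us separate evidence that those species were present.

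So we can take the result as it stands: higher-foraging species most need supplementary surveying. At average mass, the lure misses about 90% of opportunities for the higher foragers and 60% for the lower ones. If those are per-trial probabilities, five roughly independent trials with the species present would give about a 41% and a 92% chance of at least one response, respectively. We should direct extra point counts, acoustic recording and vantage-point watches towards canopy and aerial species, while still repeating playbacks for low foragers. Whether large birds also need priority depends on the mass coefficient, which these two figures don't give us.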